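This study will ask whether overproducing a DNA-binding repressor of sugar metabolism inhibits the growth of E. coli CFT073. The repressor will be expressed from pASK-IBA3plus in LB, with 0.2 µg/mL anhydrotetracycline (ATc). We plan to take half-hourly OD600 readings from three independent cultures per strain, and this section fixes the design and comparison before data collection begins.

Construct, empty-vector and plasmid-free cultures will grow without inducer to OD600 0.5, when part of each will receive ATc. We will not induce at inoculation, because that slows CFT073 carrying the empty vector, despite having no significant effect on plasmid-free cells, and the loss could be misassigned to the repressor. The later addition causes no detectable vector slowdown and still exposes growth arrest.

After confirming that the empty vector grows alike with and without ATc, we will measure inhibition as the construct's shortfall relative to the empty vector induced at the same density.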